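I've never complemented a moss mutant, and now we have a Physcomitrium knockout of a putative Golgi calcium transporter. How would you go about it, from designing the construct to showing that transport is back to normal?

I'd put the cDNA under about 2 kb of its own promoter, since overexpression can distort calcium handling. Make untagged and fluorescently tagged versions, with roughly 1 kb arms for a neutral locus such as Pp108 and a different marker from the knockout's.

Introduce 15 to 30 µg of linearised DNA into mutant protoplasts with PEG. Select, release and reselect, then keep three lines with correct junctions, a single copy, normal ploidy and near-native expression.

Check Golgi colocalisation and compare growth with wild type and knockout on low calcium, high calcium and varied manganese, including a transport-dead control.

Growth rescue is indirect, so measure luminal calcium with Golgi-targeted aequorin, ideally introduced before complementing. If that proves difficult, yeast pmr1 rescue provides supporting evidence.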